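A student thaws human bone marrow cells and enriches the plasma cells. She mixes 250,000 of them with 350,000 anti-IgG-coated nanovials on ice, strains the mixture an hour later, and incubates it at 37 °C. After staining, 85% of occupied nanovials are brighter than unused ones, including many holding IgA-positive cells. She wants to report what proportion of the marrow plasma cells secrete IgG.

**1. Can she report 85%?**

No. The bright IgA cells suggest that particles captured IgG from other cells. Warm plasma cells export roughly 10,000 antibodies per second, so even a small residual release on ice matters in a crowded tube. Washing cannot undo that capture.

**2. What should she do differently?**

Above all, she should add unconjugated anti-IgG to the chilled cells, at about 25 µg/mL, before introducing nanovials. It binds stray IgG during loading. Before warming, she should remove it with two cold 1 mL rinses on a 20 µm strainer, because it would compete for newly secreted antibody. She should then allow only 30 minutes at 37 °C, as prolonged capture compresses the range between moderate and strong secretors.

**3. How will she know it worked?**

The benefit for thawed cells is uncertain, so she should load with and without blocker. IgA cells, IgM cells and empty particles should move toward unused nanovials while the brightest population remains. She can gate at the IgA and IgM cells' 90th percentile, remembering that 10% of them pass automatically.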